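A loop deletion is supposed to tell you whether an enzyme needs that loop. But cut one from a DNA-copying enzyme at the published boundaries, and you may also remove a hinge residue that touches the DNA. Activity collapses and you blame the loop, although restoring that residue alone repairs it. Designed changes can take away more than their designers intend.

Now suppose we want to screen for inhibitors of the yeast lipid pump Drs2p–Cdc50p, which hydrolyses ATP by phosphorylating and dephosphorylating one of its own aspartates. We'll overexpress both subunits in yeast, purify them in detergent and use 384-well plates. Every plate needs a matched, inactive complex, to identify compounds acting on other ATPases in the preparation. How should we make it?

We too want to subtract a single function, and whatever leaves with it will be counted as part of it. Catalysis is our loop. What's our hinge? You couldn't deduce this, but it's expression. Mutate that aspartate, making D560N, and both subunits become very scarce, possibly through weaker association. You'd run short of control, and contaminants that follow the complex would be underrepresented, so their inhibitors could pass as hits.

So block dephosphorylation instead, with E342Q. It keeps Cdc50p and purifies at wild-type levels. Confirm that in a pilot, loading eluates from equal culture volumes. Then assay with and without phosphatidylinositol-4-phosphate, with phosphatidylserine throughout. You want a background like wild type's and no stimulation.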